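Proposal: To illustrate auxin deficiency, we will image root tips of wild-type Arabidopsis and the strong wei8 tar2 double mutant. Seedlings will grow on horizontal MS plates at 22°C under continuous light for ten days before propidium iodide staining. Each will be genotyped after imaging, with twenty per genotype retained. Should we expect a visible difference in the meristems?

Review: Mixed genotypes in a segregating stock would be the usual concern, but individual genotyping covers that.

I also paused over the use of one comfortable growth condition, since such tests can miss a deficiency. That requires enough remaining function to get by. The wei8 single mutant has enough, and its roots reach roughly normal length on flat, lit plates. It takes a regime such as three dark and four light days on vertical plates to expose its severe gravitropic and meristem defects, for reasons not understood.

Your line also lacks the related enzyme TAR2, and meristem degeneration is its established phenotype under ordinary culture. Expect short roots with shrunken or collapsed meristems beside organized wild-type tips. Keep the horizontal plates and continuous light, and image at ten days as proposed.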